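The R509H substitution is meant to keep BRAF kinase molecules apart. It also loosens their hold on some inhibitors, probably through a linked change in shape, so a vanished drug response can exaggerate the importance of pairing.

A domain swap meant to protect the fly receptor Robo3 from cleavage fails to do so in cultured cells, and detaches a partner that raises its surface level. Weak signalling could then be misread as a need for cleavage. Both tools have side effects that imitate the expected result.

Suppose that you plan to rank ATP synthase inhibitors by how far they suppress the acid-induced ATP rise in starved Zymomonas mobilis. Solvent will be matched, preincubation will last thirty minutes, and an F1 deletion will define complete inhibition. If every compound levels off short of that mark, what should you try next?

This scale also depends on a mutant having only its advertised defect. The starved F1 deletion additionally makes ATP poorly by other routes, much as BRAF loses drug binding and Robo3 its partner, though here the cause is unknown. Its flat trace may set an unreachable standard, making good inhibitors look partial. Even a metabolically competent FO deletion responds somewhat to acid. Check the standard before raising doses.

1. Starve wild type and both deletions for three hours.
2. Give each parallel acid, mock and 5 mM glucose pulses.
3. Compare mock-corrected ATP per biomass, starting with glucose.
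4. Provisionally define complete inhibition by the acid trace of a mutant with a normal glucose response. If neither qualifies, report only absolute suppression.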